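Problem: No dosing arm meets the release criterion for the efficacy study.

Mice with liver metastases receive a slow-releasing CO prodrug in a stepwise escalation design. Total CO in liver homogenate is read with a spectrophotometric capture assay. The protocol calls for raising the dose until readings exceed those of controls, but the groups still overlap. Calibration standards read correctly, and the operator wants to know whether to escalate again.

Replace the liver CO criterion with tumor response against the matched CO-depleted product. Any assay of total CO includes the large endogenous pool, whatever the detector. Good calibration cannot remove variation between livers, and you may already have passed an effective dose.

1. Return to doses with acceptable tolerability and carboxyhemoglobin.
2. Define a worthwhile effect, then run each dose and its depleted control for two to four weeks, with about six mice each initially. Keep weekly totals equal across concurrent schedules.
3. Fit weekly imaging to log(signal) = a + b×day + c×treatment + d×day×treatment with mouse-clustered generalized estimating equations.
4. Pass the lowest tolerated dose that achieves that effect and has a 95% interval for d entirely below zero.
5. Cross-check with histology and an exploratory downstream marker.

Before reporting the overlap as failed delivery, calculate 16×(SD/difference)² using your assay's SD. A rise of half an SD needs about 64 mice per group. Timing may also matter. Reinstate a liver threshold only if readings prove to follow response in this model.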